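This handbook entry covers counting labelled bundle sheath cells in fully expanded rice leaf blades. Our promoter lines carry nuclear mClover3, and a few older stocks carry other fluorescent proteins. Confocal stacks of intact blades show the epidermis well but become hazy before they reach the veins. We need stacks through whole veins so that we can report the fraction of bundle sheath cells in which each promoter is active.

Brief fixation followed by ClearSee can leave a transparent leaf with little reporter signal, so positive cells get scored as negative.

1. **Choose the preparation by protein.** This matters most, and colour is no guide. mClover3 needs both scraping and three hours of fixation. For mTurquoise2, mKOκ and tdTomato, 1.5 hours suffices. Image mNeonGreen live or replace it, because neither scraping nor overnight fixation preserves it adequately.
2. **Pilot a known positive leaf.** Compare live scraped, freshly fixed and cleared pieces at matched settings and depth. Include identically treated wild type, which reveals background but cannot reveal loss.
3. **Scrape mClover3 blades.** Pass a sharp razor over the wet adaxial surface two or three times. This may help fixative enter, although that explanation is unproven. Check that the bundle sheath is intact.
4. **Cut 5 mm segments into fixative.** Use 4% formaldehyde, freshly made from paraformaldehyde, with 0.1% Silwet L-77 to wet the surface. Work promptly in case the promoter responds to wounding.
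5. **Fix under vacuum at room temperature for the full time.** Release and reapply the vacuum five times initially, then every 15 minutes. Do not stop when pieces sink, since sinking does not establish adequate fixation.
6. **Wash twice in phosphate-buffered saline.** Allow one minute each time to rinse off fixative.
7. **Clear in ClearSee to reduce scattering.** Use 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. Agitate gently at room temperature and replace the solution every one to three days. Young leaves need four days, and older ones need up to four weeks.
8. **Check the pilot before counting.** If shallow cells were bright alive but are dim after clearing, revisit scraping and fixation.

These timings rest on limited, qualitative evidence, so treat them as starting points for weak promoters.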